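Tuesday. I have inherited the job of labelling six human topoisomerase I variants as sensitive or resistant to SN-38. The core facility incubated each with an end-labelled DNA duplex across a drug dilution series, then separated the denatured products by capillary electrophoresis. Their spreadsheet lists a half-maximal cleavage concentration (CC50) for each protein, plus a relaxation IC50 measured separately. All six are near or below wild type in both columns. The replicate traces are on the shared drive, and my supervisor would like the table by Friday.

I am tempted to write "sensitive" six times, but neither column tells me how much DNA gets broken. Each CC50 refers to that protein's own maximum, so a barely rising curve could give an excellent number. The IC50 cannot rescue the argument, since the drug might stop relaxation while trapping few complexes. Until I have the curve heights, all six are undetermined, with potency apparently retained.

First I will check that the facility matched enzyme and DNA concentrations and took each series to saturation. I also need drug-free activities, or I could mistake a bad preparation for a resistant protein.

The main job is reintegrating the traces. This enzyme cuts one strand, so the shortened labelled fragments take the place of nicked plasmid. I will divide their peak area by the total of cut and intact peaks and multiply by 100. I must not rescale any series to its own maximum.

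Next I will fit cleavage = baseline + A × c^h / (CC50^h + c^h), with c as drug concentration and h as the Hill slope. Each protein gets its own drug-free baseline, making A its net maximal cleavage. My new column will be A(variant)/A(wild type), with uncertainty from the replicates. Wherever A is small, I will flag CC50 as unreliable.

A variant earns "sensitive" only if it keeps both plateau and potency. A markedly lower plateau or higher CC50 supports biochemical resistance. A loss of around fivefold or more would be a poor response, but there is no validated boundary, and I will list smaller losses as partial.

The precedent is only a few bacterial enzymes, so I cannot predict whether any of ours will behave this way. I will propose checking the calls in otherwise identical cells, making sure that no remaining drug-sensitive enzyme masks the result.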